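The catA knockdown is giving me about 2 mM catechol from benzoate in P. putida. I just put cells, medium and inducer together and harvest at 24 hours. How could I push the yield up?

If benzoate is your only carbon source, first try inducing in early exponential growth, with at least three doublings left to dilute existing CatA. Inducing during lag may favour weakly repressed cells, so compare both timings.

Otherwise, or if that falls short, repress first and add benzoate later, since benzoate induces CatA.

1. Grow on glucose with inducer for five or six doublings, then resuspend at OD600 5 to 10 in buffered medium with inducer.
2. Feed benzoate in 2 mM pulses as it disappears, with glucose and good aeration, because its dioxygenase needs NADH and oxygen.
3. Sample every two hours initially and harvest at the peak. Browning suggests catechol oxidation, so hold the pH around 6.5 to 7.
4. If catechol disappears without browning, suspect residual cleavage. In KT2440, repress or delete catA2 too.
5. If production stalls with benzoate remaining, suspect catechol toxicity, and exchange the medium or add an adsorbent resin such as XAD-4.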